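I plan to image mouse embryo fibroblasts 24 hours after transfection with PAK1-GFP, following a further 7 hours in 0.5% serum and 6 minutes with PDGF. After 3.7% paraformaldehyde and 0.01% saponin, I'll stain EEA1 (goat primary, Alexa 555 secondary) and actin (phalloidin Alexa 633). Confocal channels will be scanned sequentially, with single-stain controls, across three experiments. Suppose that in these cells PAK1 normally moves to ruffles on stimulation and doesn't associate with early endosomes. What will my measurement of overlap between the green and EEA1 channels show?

Let's start with what could put green signal on an endosome if PAK1 doesn't go there. Could GFP take it? We would need the tag to concentrate the fusion on those membranes above the surrounding cytosol, but GFP has no endosomal targeting signal. Heavy overexpression can produce aggregates, yet these have no particular reason to carry EEA1, so in moderately expressing cells we can set that aside.

Next we have geometry. Cytosolic PAK1-GFP surrounds every endosome, and PDGF-induced ruffles can close into macropinosomes that later acquire EEA1. At six minutes we might catch a few of these, but most EEA1 puncta will be separate from the ruffles in a confocal section. Sequential scanning and our single-stain controls take care of bleed-through.

So we should see green enriched at phalloidin-positive ruffles over a diffuse cytoplasmic pool, with separate EEA1 puncta and little overlap beyond chance. Pearson's coefficient within the cytoplasm should be low, although not necessarily zero. A loosely thresholded Manders coefficient can look higher simply because green is everywhere, so we compare it with the same image after shifting one channel slightly, and we should find about the same value.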